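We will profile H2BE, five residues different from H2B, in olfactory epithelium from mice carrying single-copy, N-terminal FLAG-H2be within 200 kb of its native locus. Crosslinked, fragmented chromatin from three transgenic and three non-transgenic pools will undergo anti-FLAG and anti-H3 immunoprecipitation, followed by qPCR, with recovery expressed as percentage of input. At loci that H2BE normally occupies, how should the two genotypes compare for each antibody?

The two antibodies answer different questions. Anti-FLAG recognises the tag, so the close similarity between H2BE and H2B does not affect its selectivity. Both genotypes contain endogenous H2BE, but only the transgenic mice make a tagged form. Recovery from non-transgenic pools therefore measures nonspecific binding to antibody and beads. Anti-H3 recovers nucleosomes whichever H2B variant they carry, and reports on nucleosome occupancy and chromatin quality.

Could the transgene itself change that occupancy? This would require enough extra or abnormal histone to disturb nucleosome assembly. A single copy in its native regulatory surroundings should give roughly physiological expression, and the short tag sits on the flexible tail, away from the histone fold. Tagged H2BE should simply take the place of some untagged H2BE or H2B, leaving the amount of H3 essentially unchanged.

For each locus, we will compare percentage of input between genotypes separately for each antibody, treating the three pools as biological replicates. Absolute FLAG and H3 recoveries need not match, because the antibodies differ in efficiency and only some nucleosomes carry the tag. Dividing FLAG by H3 recovery will help when comparing loci of different nucleosome density.

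At loci that H2BE normally occupies, anti-FLAG recovery should be clearly higher in transgenic pools, with non-transgenic pools at background, while anti-H3 recovery should be substantial and about equal in both genotypes.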